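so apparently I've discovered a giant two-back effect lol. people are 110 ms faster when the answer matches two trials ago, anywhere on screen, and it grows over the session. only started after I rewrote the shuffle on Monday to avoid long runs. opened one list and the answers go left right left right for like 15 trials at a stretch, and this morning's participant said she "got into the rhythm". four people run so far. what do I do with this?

Your new shuffle is almost certainly causing it, so pause testing. In left-right-left-right stretches, every answer matches two trials ago and people can prepare it in advance. Learning that explains the growth over the session, the indifference to position and the "rhythm".

- Check the proportion of response switches in every saved list. It should be near 50%, and I expect Monday's code gives far more. Then split the two-back matches into left-right-left and left-left-left types. The benefit should sit mostly in the alternations, with slow responses or errors when a stretch breaks.
- Go back to a plain shuffle of balanced blocks. Runs of five or six are normal, and banning them makes the next answer more guessable. If you need tighter control, make all eight three-answer patterns about equally frequent.
- Simulate 1,000 lists before restarting, and check that one-, two- and three-back matches all average near 50%. Give each person a fresh list and save the seed.
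- Set aside everyone run on the new shuffle as pilot data, record why, and replace them. Cutting out the alternating stretches won't rescue their sessions, because the expectation carries into other trials.

If you're still curious about two-back effects, look again with the repaired lists. Real sequential effects do occur in random sequences, but expect something much smaller than 110 ms.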